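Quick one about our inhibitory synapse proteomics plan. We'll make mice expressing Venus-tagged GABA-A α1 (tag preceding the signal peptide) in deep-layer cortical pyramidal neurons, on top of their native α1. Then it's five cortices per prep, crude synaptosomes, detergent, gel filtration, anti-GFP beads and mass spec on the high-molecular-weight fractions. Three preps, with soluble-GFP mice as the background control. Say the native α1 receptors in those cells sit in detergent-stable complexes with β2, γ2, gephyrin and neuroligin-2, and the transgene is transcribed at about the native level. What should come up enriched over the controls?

The beads only recover what is still attached to Venus, so it helps to follow the tag from the ribosome. As you describe it, the chain runs Venus, signal peptide, mature α1. Venus emerges first and folds in the cytosol. If the now internal signal peptide still engages the translocon, α1 enters the ER and signal peptidase cuts between the signal peptide and the mature subunit. That α1 can assemble and reach synapses, but it is untagged. Venus stays on the cytosolic side with a hydrophobic stub, to be released or degraded.

If targeting fails instead, the fusion keeps its tag but cannot fold into a receptor, and is likely to aggregate or be destroyed. Could some insert properly and escape cleavage? Possibly, but it would have an extra membrane anchor at its N-terminus, and a useful amount would still need to assemble and leave the ER in competition with native α1. I wouldn't expect that to be a major route, and normal transcript levels say nothing about it.

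The purification then works against you. Synaptosome preparation loses much of the detached Venus, and gel filtration puts most of the remainder in fractions you discard. The intact complexes do reach your high-molecular-weight fractions, but without a tag they flow past the beads.

So I expect no convincing enrichment of β2, γ2, gephyrin or neuroligin-2 over the soluble-GFP controls. You may get some Venus and α1 peptides from misprocessed fusion, along with chaperones and degradation machinery. Before making mice, move Venus to after the signal cleavage site, a few residues into mature α1. In cultured neurons, confirm a full-length anti-GFP band at roughly 75–80 kDa, surface staining opposite inhibitory terminals and co-precipitation of γ2. Fluorescence alone won't establish that the tag is attached. With that construct, α1 and those four partners are what should come up.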